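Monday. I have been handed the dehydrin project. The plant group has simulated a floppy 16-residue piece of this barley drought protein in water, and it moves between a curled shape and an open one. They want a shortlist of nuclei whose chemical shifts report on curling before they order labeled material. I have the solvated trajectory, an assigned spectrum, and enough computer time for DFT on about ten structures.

I should calculate the shifts in continuum solvent, with every explicit water deleted. My instinct was to keep the hydration shell, since amide protons come out too low without it. But five frames per shape would give me five accidental water arrangements, and their scatter could bury most of the differences I need. A steady offset disappears on subtraction, so I can live with that.

I will take five closely matching frames of each shape, relax them with PM7 inside frozen water, strip the water, and run GIAO shieldings with COSMO at ε = 78.4. Before those jobs, I will run UCBShift-X and SPARTA+, which cost almost nothing and may separate the shapes at least as well.

A nucleus makes my shortlist if its two means differ by more than 3.29 pooled standard deviations. I must score them all, because atom type won't tell me which will pass.

Support for this choice is narrow and labs disagree, so I will repeat one fragment across the frames with waters retained and see whether its spread grows.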